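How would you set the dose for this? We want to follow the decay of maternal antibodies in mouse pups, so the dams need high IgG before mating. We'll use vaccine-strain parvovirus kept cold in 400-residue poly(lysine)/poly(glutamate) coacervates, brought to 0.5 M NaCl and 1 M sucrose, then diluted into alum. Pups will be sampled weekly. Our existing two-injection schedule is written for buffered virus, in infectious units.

Best answer: You would be carrying a dose over from a clean preparation to a mixture. A unit of activity predicts some other effect only while the relation between them holds, and new ingredients can alter that relation without changing the count.

Your new ingredients are the polypeptides and the release solution, which can restore infectivity while leaving some coacervate undissolved. The chains may conceal antibody targets or keep antigen off the alum, although neither is demonstrated. Dams could start low, and their pups could fall below detection before you have enough points for a curve.

Plan on less IgG from this material than from equally infectious free virus, cold storage notwithstanding, and don't trim the dose in the hope that poly(lysine) adds adjuvant activity. It probably interferes, and there is no established correction factor. Before breeding, immunize a few females with each preparation at matched capsid and alum doses, and titrate their sera against native antigen. If the recovered material falls short of the titer you need, use buffered virus, or try removing the polypeptides before adding alum. Removal is untested, so confirm it by antibody response before setting up matings.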